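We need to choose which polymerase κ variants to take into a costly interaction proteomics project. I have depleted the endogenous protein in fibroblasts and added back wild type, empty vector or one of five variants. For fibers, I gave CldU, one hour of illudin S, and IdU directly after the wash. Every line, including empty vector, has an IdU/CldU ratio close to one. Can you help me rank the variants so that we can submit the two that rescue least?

Hold the submission, because these ratios cannot support a ranking. Empty vector shows no defect, so the variants have nothing to rescue. Most likely, IdU went in too early. Illudin S requires activation inside the cell, and its impact on forks grows for hours after removal. Even a dead variant can pass as functional at washout.

First, establish the timing. Compare empty vector with wild-type add-back after zero, one and three drug-free hours, and adopt the shortest delay that clearly distinguishes them. Plan on about three, although that is a working value with little testing behind it. If they never separate, verify the depletion, check the drug on PCNA-K164R cells, and follow BrdU incorporation by flow cytometry. Simply stretching the delay to six hours or more risks ranking fork collapse along with slowing.

Next, repeat the panel. Give 25 µM CldU for 30 minutes before any drug, and wash. Expose the cells to 50 ng/ml illudin S for an hour, and wash again. Leave them in medium free of drug and analogs for the chosen delay. Finish with 30 minutes of 250 µM IdU, a cold PBS wash and harvest. Take a vehicle dish of every line through the same timings.

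Then score each color as its own population. Forks can move far, terminate or initiate while unlabeled, so do not demand contact or pair nearby tracks. Losing that pairing costs much less than missing the defect. For each sample, calculate median IdU length over median CldU length, and confirm that vehicle values sit near one.

Finally, place each treated variant between empty vector and wild-type add-back, which may itself show no shortening. Send the two that lie consistently nearest empty vector across independent repeats, provided that they are properly expressed and clearly rescue less than wild type.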